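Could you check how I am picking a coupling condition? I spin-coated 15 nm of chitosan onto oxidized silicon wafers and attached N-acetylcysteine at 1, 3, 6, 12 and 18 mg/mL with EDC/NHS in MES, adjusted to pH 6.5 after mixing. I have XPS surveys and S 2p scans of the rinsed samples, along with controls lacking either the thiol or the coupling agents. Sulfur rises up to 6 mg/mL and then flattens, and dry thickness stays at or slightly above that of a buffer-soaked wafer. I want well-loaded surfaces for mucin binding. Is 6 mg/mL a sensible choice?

A loading read straight from the survey could count leftover MES and adsorbed reagent as grafted thiol. Those need only routine corrections, and choosing by the sulfur plateau is right for your samples.

Sulfur becomes a poor guide when ultrathin chitosan rests on gold. Excess thiol can apparently take the polymer's place on the metal, so sulfur climbs as the coating leaves, and you must screen for thinning and rising gold first. Your films rest on silicon oxide, which has no such affinity for thiols. Their steady thickness agrees with that.

Proceed as you intended:

1. Multiply each total sulfur value by the fraction of S 2p area near 164 eV. This excludes buffer residue and oxidized sulfur at 168–169 eV.
2. Subtract the corresponding value for the control without coupling agents to allow for adsorption.
3. Take the lowest concentration beyond which the result stops rising by more than replicate scatter.

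If the corrected curve still flattens at 6 mg/mL, use that for your mucin work.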